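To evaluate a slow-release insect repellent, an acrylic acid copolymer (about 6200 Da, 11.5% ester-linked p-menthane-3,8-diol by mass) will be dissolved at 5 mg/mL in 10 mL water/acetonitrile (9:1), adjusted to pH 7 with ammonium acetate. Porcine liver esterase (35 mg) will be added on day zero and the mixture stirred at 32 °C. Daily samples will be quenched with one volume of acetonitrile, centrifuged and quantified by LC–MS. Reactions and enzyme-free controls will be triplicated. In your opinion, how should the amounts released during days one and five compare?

Each reaction contains 50 mg of polymer carrying about 5.75 mg of diol, or 33 μmol, so complete release would give roughly 3.3 mM. The samples measure cumulative release, and daily amounts must be obtained by difference. These bulky secondary esters lie close to a negatively charged backbone, so cleavage should be slow and probably incomplete. The most accessible groups will react first, and each cleavage leaves another carboxylate. Both depletion and declining accessibility favour a falling rate.

Enzyme decay also deserves consideration, since a single dose must survive five days of stirring in 10% acetonitrile. Porcine liver esterase is fairly robust, and 32 °C is mild, so partial loss is more plausible than rapid inactivation. However, even a large loss would only lower day-five release further. It affects the explanation for the slowdown without reversing the comparison. Enzyme-free controls cannot resolve this, but assaying an aliquot with p-nitrophenyl acetate, or adding fresh enzyme to a late sample, would.

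A reversal would require a substantial lag, for example if initial hydrolysis opened collapsed chains and exposed more ester. With only about four diol groups per short, largely ionised chain, there is little hydrophobic structure to open, so this is unlikely. That assumes a measured pH of 7, which may require some added base because ammonium acetate buffers poorly there.

Considerably more diol should therefore be released during day one than during day five, plausibly several times more as a rough estimate. The cumulative curve should rise fastest at first and then flatten, probably short of complete release, while enzyme-free controls release little. The flattening should be attributed to the polymer itself only if the esterase proves still active.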